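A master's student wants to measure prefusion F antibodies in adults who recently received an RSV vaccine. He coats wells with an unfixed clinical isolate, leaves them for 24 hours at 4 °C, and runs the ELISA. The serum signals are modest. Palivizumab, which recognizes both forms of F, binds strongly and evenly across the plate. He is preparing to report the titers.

**Does the control show that the antigen was suitable?**

It shows only that F was present. Many clinical isolates are less stable at 4 °C than at 20 °C, and a day of refrigeration can sharply reduce prefusion F while sparing total F. His titers may therefore be too low.

**How should he repeat the assay?**

He should coat fresh virions in PBS at a controlled 20 °C for one to two hours and continue without refrigerating the plate. Speed matters because some prefusion F is lost even at 20 °C. Every plate should include prefusion-specific AM22 as well as palivizumab.

**How can he tell whether this isolate tolerates cold?**

He must test it, since isolates differ and the effect is not established for coated virions. He should sample both temperatures at zero, 12 and 24 hours and at his planned coating time, using triplicates for each antibody. With background-subtracted AM22 signal P and palivizumab signal T, he calculates P/(P + T) relative to time zero. Refrigeration is acceptable if that value stays near one throughout, with adequate T.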